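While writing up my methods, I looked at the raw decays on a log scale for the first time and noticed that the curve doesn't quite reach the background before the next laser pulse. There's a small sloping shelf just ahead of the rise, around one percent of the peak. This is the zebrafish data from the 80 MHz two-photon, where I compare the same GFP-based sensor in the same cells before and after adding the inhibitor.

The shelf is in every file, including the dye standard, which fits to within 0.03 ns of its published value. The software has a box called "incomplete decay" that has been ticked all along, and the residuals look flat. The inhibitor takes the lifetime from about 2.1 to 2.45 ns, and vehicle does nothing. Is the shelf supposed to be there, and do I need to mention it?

Yes, the shelf is supposed to be there. At 80 MHz, pulses arrive every 12.5 ns, only five or six lifetimes apart, so a tail of roughly the size you see remains from the previous pulse. The "incomplete decay" option models exactly that. Your flat residuals and accurate dye standard show that it's working, so there's no need to refit or doubt the inhibitor response.

One sentence in the methods covers it: "Decays were acquired at 80 MHz and fitted with a model accounting for incomplete decay between pulses; a dye standard gave a lifetime within 0.03 ns of its published value." Just add the dye's name, the software version and the number of exponential components.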